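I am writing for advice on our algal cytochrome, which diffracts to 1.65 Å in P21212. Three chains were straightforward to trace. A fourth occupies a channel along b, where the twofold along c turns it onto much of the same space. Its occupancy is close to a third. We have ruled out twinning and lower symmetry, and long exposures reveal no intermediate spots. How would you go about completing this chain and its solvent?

Bragg data describe the average over many cells, so an ordered pattern of your chain, its mate and an empty site averages to the structure you measured. Build in that pattern, because the two densities in your current map stay mixed at any contour.

Triple b, checking that the operators give clash-free packing. Repeat the ordered chains at one and two old b translations, insert the fourth once, away from its mates, and use full occupancies. Run REINDEX with (h, 3k, l).

Take most care over the free-R flags. Preserve those you have and assign flags to all the unmeasured reflections as well. REFMAC5 will fill these in from the model, pulling the two densities apart.

In each Coot round, edit the fourth chain, the solvent and one ordered set, regenerate the other sets, and refine with NCS restraints. Validate geometry closely, since most map terms are calculated.

For deposition, restore the original cell, remove duplicates, give the fourth chain and its solvent occupancy 0.33, and refine once against the original data. Support comes from a single structure, so inspect R-free and difference peaks afterwards.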